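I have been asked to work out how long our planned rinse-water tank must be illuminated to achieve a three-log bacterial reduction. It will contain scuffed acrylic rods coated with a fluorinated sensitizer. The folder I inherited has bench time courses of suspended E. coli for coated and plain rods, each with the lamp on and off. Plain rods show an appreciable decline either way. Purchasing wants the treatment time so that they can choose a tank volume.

I need the killing rate first. Fluorinated coatings can nearly erase cell loss onto rough plastic, so deducting the plain-rod decline could understate that rate and oversize the tank. The evidence is narrow, so I will check our coated dark series.

I will fit slopes of log10(initial count / count) against time, then take k = (coated lit − coated dark) − (plain lit − plain dark). Treatment time is 3/k, provided the decline stays log-linear and the tank matches the bench lighting, spacing and mixing. Fouled rods will need retesting.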